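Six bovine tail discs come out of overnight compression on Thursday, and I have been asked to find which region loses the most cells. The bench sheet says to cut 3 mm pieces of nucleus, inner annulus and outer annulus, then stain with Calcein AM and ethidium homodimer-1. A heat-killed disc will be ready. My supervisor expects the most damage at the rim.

Direct staining could give that answer even if compression does nothing. Calcein can miss live outer annulus cells in pieces this small while ethidium keeps working, so healthy tissue reads a few percent instead of around ninety. I will pretreat all pieces with 1 mg/mL Collagenase P for 1 hour at 37°C.

The killed disc would look correct either way, so I must also collect a fresh tail on Thursday and process it identically. Unless all three fresh regions exceed roughly 85% viability, I will troubleshoot penetration before blaming compression.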